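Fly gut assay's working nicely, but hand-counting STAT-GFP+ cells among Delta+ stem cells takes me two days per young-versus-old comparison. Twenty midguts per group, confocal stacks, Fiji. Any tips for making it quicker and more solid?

I'd segment nuclei automatically, measure GFP in each, and keep only the Delta call manual at first. Delta's punctate, membrane-associated staining is the hardest part to automate, whereas DAPI is usually easy.

Write a Fiji macro that subtracts background, runs StarDist on DAPI, excludes large polyploid enterocyte nuclei by size, and measures GFP in each remaining nucleus and Delta in a roughly 1 µm ring around it. Fiji's StarDist plugin is 2D, so project only the epithelial layer nearest the coverslip. If crowded old guts give merged nuclei, use Cellpose in 3D. Have the macro save overlays and a CSV, so your job becomes checking candidates. Expect a day or two to set up, then a few hours per comparison.

Your existing hand counts are an ideal test set. Check about five guts per age, since old guts accumulate misdifferentiated Delta-positive cells with larger nuclei, and a size filter could bias the comparison. Tally those separately.

Image the same region, such as R4, with fixed settings, blind the filenames, and set one GFP threshold per experiment using GFP-negative guts of both ages, as autofluorescence rises with age. Report median GFP per stem cell alongside percent positive, which can saturate in old flies, and treat each gut as one replicate. If the percentage ever falls with age, check an endogenous target such as Socs36E before concluding that signalling fell, since strongly activated cells might have differentiated and lost Delta.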